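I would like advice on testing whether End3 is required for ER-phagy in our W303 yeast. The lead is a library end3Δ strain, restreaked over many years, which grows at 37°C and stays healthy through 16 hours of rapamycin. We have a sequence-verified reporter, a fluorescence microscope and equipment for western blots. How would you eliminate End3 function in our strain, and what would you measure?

People usually worry first about a faulty reporter construct, but yours is verified. I would look at the history of your lead, a mutant whose apparent health is being judged after many rounds of growth.

Cells that find a way around a disadvantage gradually replace those that don't, so the disadvantage appears to fade. Cultures given a gene editor with a toxic carrier show a similar shift, as the edited cells, probably the most heavily dosed, lose ground to the others.

Losing End3 normally makes yeast heat sensitive, so growth at 37°C suggests that your stock has been taken over by a suppressor. That could restore fitness while leaving the ER-phagy defect. If you copy its schedule, you will probably overestimate survival and get a blot confounded by death, though survival in W303 needs checking.

Fresh end3Δ cells die extensively during 16 hours in rapamycin, even in the library's own parent, and larger cultures won't help. Instead, tag End3 and its partner Pan1 with auxin-inducible degrons. Add 250 µM auxin for 90 minutes, confirm depletion, and then add 200 ng/mL rapamycin. Reporter degradation is too slow for a short assay, so tag Atg11 and Atg40 and score the percentage of Atg11 puncta that colocalize with Atg40 at zero and three hours. Include vehicle and auxin-treated cells without degrons. Controls should rise roughly threefold, and a smaller rise after depletion would indicate an early defect.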